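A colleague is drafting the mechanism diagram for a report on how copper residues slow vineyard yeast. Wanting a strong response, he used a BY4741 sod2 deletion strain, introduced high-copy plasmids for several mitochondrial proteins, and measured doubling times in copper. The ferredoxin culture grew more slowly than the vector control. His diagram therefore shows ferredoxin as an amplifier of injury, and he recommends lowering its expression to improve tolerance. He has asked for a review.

The recommendation is likely to backfire, because reducing ferredoxin function makes yeast more sensitive to copper. The SOD2 deletion can account for his result. In that background, extra ferredoxin becomes a liability, probably because its labile clusters release iron. A strain lacking methionine sulfoxide reductases would be no remedy, as it shows no protection either.

Nor should he switch to the fittest strain available. Protection appears in standard BY4741, with its mild defect in the respiratory regulator Hap1, and is hidden in W303 or after HAP1 complementation. The essential revision is to repeat the work in BY4741 with its antioxidant genes intact.

For that repeat, he should use a high-copy Tet-off vector such as pCM190 in doxycycline-free yeast nitrogen base containing 2% glucose and supplements. A copper nitrate titration around 0.6–1.1 mM should locate a dose that markedly slows the vector control without arresting it. At least three independent experiments are needed, each starting exponential cells at OD600 0.1 and 30°C, with untreated cultures alongside. He should report ln(2)/doubling time, the improvement over vector, and that improvement divided by qRT-PCR fold overexpression.

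The diagram then needs four further checks.

1. Partially functional alleles should be tested at a dose that scarcely affects wild type. This works even in W303 and directly tests his recommendation.
2. Hits should be repeated with HAP1 restored. Loss of protection indicates background dependence and does not refute the target.
3. An arrow from copper to a protein requires evidence of damage. He should prelabel with iron-55, withdraw the label, incubate with and without copper, and count the immunoprecipitates, verifying protein recovery.
4. An arrow onward to growth requires that overexpression restore an essential process, such as Rli1-dependent ribosomal subunit export.

The Hap1 dependence has limited support and no established mechanism, so he should test a vineyard isolate before offering practical advice.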